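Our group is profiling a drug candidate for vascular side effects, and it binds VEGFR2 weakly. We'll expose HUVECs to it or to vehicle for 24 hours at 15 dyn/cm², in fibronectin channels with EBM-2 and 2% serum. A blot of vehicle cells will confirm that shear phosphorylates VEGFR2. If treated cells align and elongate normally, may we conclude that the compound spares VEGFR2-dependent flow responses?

You would be clearing a compound because an output stayed normal. That argument holds only if the output depends on the target under the conditions of the test. Such dependence can vary with the surroundings, and a target can be active without being required. Your output is cell shape, your surroundings are EBM-2, and your blot shows only activity. The error would run towards false reassurance, since even a compound that disabled VEGFR2 might pass.

HUVECs in EBM-2 with 2% serum phosphorylate VEGFR2 under shear, yet still align and elongate when it's knocked down. Put them in M199, supplemented or otherwise, and the knockdown impairs both responses. This observation comes from one laboratory and has no explanation yet. A drug also needn't behave like a knockdown, so your compound's effect has to be measured.

Run vehicle and compound in both bases, using the same donor, 2% serum and 15 dyn/cm², with the medium changed four hours before flow. In each, include control, VEGFR2 and Tie-2 siRNA channels. Tie-2 knockdown should suppress the responses in both media, so it checks your measurement but can't establish sensitivity to VEGFR2. Say that the compound spares these responses, at the dose tested, only if treated cells look normal in M199 while VEGFR2 knockdown cells beside them do not.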